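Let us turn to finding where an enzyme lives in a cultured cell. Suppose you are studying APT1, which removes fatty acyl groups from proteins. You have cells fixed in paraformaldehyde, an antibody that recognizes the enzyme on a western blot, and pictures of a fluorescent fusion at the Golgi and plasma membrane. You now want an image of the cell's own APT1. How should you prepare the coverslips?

Replace permeabilization with denaturing antigen retrieval. Give the coverslips 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0, then heat them, submerged, for 5 minutes at 95°C. Cool, wash thoroughly, block and stain.

Why so harsh? Routine Triton can miss the native enzyme entirely, probably because the epitope is concealed. Expect mostly mitochondria, since the pattern in your fusion pictures appears to come from the tag. Laboratories disagree on the outcome, so try both treatments yourselves and believe the signal that vanishes when you deplete APT1.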